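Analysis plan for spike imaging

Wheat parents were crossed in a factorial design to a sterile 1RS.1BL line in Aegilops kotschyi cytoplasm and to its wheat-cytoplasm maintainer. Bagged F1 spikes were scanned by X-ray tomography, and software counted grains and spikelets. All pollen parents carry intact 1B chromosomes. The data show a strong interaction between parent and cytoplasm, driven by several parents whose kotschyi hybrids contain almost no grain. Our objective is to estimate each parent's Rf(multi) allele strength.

Every scanned spike comes from an F1, so each parent's 1BS is confounded with the rest of that hybrid's genome. The interaction establishes a dependence on cytoplasm, but no precision in counting can assign it to Rf(multi). An almost grainless F1 can carry an allele that restores normally after backcrossing, still in one copy.

We will therefore withhold estimates for the affected parents. Their kotschyi F1s will receive maintainer pollen, and markers will identify BC1 plants with 1B + 1RS.1BL. We will scan bagged spikes from these plants and from concurrently grown single-dose restorer, sterile tester and wheat-cytoplasm controls.

The plant will be the unit of analysis. The primary measure will be family mean grains per spikelet divided by the single-dose control mean, which should be near 2. A ratio near one will indicate a functional allele, whatever the F1 value. We consider this the most likely result, although supporting evidence is slight. Families that remain sterile will require further backcrosses and a second tester before classification as nonrestoring.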